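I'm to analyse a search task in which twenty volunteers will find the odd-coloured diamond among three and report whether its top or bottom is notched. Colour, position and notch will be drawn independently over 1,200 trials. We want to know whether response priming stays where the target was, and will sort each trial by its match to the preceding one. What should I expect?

The question covers the whole life of a memory, but the sorting samples it at one age. An influence that is confined at one delay needn't be confined at another, and delays that I don't examine can't contradict me.

Here that age is one trial. I expect a repeated response to save some tens of milliseconds at the same position and next to nothing elsewhere. I'd be tempted to call that strict specificity, and could be overstating it.

In sparse pop-out search, priming can look wholly local one trial back, yet turn up at other positions from two or more trials back. The evidence is thin and the reason unknown, so I need my own estimate. Before excluding any trials, I'll code response, colour and position history for lags one to eight, and fit them together in a mixed regression. I'll test the different-position benefit at lag one and over a window fixed now, lags two to five, and then test the difference. Finally, I'll compare by AIC a model whose benefit fades with distance against both complete transfer and none.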